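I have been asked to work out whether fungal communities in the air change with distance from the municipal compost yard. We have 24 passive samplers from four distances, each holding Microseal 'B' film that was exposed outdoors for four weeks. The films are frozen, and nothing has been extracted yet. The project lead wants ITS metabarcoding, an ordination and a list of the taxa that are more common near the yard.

My first instinct is to wash the spores off with acetone, evaporate it and extract what remains, but that can leave nothing amplifiable. Ethanol can fail just as completely. Libraries made from nearly empty extracts would mostly reflect contaminants, and my ordination would say nothing about compost. The decision that matters most is therefore to put the film into the bead tube. This adhesive holds together under beating, so I can expect roughly the DNA I would get from the same spores without film.

I will rehearse before using any field material.

1. I will dry tenfold dilutions of spores onto spare film overnight. Matching aliquots without film, clean film and reagent blanks will be my controls.
2. I will cut 3 × 1 cm strips and curl each until only its edges meet, leaving the sticky face open to the beads.
3. Each strip will go into a PowerSoil Pro tube with 800 µL of lysis buffer.
4. I will run three 45-second cycles at 4.5 m/s with 15-second pauses, chill on ice, then repeat the set and chill again.
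5. I will check that the glue is intact, complete the kit and elute in about 36 µL.
6. From the qPCR standard curve, Cq = m × log10(copies) + b, I will get total copies as 10^((Cq − b)/m) × elution volume / template volume. Film copies divided by no-film copies should be close to one.
7. If that holds, I will extract several strips per field film, since spores can land unevenly, and sequence them alongside the blanks.

Only after screening for contaminants will I run the ordination and compare taxa, treating each sampler as one replicate. Evidence for recovery covers few species, so I cannot assume that all taxa extract equally well. Any taxon central to our conclusion deserves its own spike.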